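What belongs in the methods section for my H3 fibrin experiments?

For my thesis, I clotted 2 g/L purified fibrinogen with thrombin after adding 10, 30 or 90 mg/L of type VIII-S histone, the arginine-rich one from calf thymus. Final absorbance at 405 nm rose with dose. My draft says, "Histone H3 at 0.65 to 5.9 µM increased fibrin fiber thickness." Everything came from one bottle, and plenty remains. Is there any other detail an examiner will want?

The biggest correction is the protein's name. Type VIII-S has traditionally been called H3, but "arginine-rich" only describes amino acid content. H4 qualifies as well, and core histones are hard to separate. Expect a tryptic LC-MS/MS analysis to show mostly H4 and H2 variants, with so little H3 that even "H3-enriched" would mislead. Your sentence probably overstates the H3 dose severalfold or more, and it may credit the wrong protein.

Here is how to repair it.

1. Decide what the thesis claims. If it concerns H3 specifically, repeat the experiment with recombinant or individually purified H3. Your present data address core histones together.

2. Rewrite the sentence as "Mixed core histones at 10 to 90 mg/L increased clot turbidity," and supply the product and lot numbers.

3. Send some remaining powder for LC-MS/MS. Have variants grouped by family and shared peptides counted only once. A weak H3 signal does not mean the digest failed.

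4. Check the answer with 15% SDS-PAGE or a quantitative immunoblot, using purified histones as standards. Trypsin chops H3 into short pieces that may escape detection.

5. Quote individual molarities only once you have mass fractions. Multiply each fraction by the total mg/L and divide by the mass in kDa to obtain µM. Use 15.3 for H3, 11.3 for H4 and about 14 for H2A or H2B.

6. Examine clots made with and without histone by electron microscopy, under your own assay conditions, before claiming thicker fibers.

Don't skip the protein analysis because your clots resemble published ones. This fraction can make fibers thicker or thinner, its effect on turbidity varies, and the reason has not been tested. Neither readout identifies it.

Finally, the composition evidence comes from just one laboratory, and differences among lots and suppliers are not established. If careful measurements of your bottle disagree, trust them.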